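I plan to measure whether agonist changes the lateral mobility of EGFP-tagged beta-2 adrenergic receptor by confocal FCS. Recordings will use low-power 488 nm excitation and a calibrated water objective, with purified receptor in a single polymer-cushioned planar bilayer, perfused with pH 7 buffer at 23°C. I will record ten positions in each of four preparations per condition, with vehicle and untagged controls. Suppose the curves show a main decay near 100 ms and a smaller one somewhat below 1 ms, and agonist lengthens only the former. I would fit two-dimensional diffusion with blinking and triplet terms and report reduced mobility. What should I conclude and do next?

A 100 ms decay with a beam radius near 0.22 µm implies a diffusion coefficient of about 0.12 µm²/s. That is plausible for a receptor in a cushioned bilayer, but so far I have only a longer correlation time, and a good fit would not prove that diffusion sets it.

The fast decay worries me little. EGFP protonation blinking is expected below a millisecond at pH 7, perfusion should remove free fluorophore, and the component is too far from the slow one to distort it much. Its stability also argues against agonist shifting the pH. The untagged control covers background fluorescence, and vehicle covers solvent and flow.

Bleaching is harder to dismiss. A receptor this slow stays illuminated long enough that even low power might extinguish its EGFP before it leaves, which looks like an early exit. That would most likely compress a real difference, but if agonist or an accompanying antioxidant prolonged fluorophore survival, it could create one. A true transit time should be independent of power, whereas a decay limited by bleaching should lengthen as power falls.

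Defocus could also lengthen the slow decay by enlarging the illuminated patch. Random focusing errors should largely average out over positions and preparations, and routine drift should affect vehicle too. A systematic offset would raise the apparent particle number and lower the brightness per particle, both of which my existing fits will show. I therefore think real slowing is the likelier reading, with bleaching the alternative my data cannot yet exclude.

For now I will conclude that agonist lengthens the slow correlation time. Next I will record vehicle and agonist at the present power, half and a quarter, on fresh, refocused spots, treating preparations as the replicates. If the times plateau at low power and the difference persists there, I will report reduced lateral mobility from those values, without assigning it to clustering or any other mechanism.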